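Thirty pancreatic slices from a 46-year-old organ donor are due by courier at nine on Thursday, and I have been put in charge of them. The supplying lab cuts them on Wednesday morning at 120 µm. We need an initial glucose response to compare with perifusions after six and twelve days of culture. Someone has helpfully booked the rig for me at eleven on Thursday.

These slices will be a day old, but they will have spent that day in transit. Newly delivered slices respond to glucose about as weakly as newly cut ones, and buffer washes seem insufficient to revive them. Thursday's reading would make days six and twelve look too good. I will count about 24 hours from arrival, culture the slices on gas-permeable dishes to keep them oxygenated, and take the baseline on Friday. Recovery after transport is only inferred, so I will use Thursday's booking to run spare slices for comparison.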